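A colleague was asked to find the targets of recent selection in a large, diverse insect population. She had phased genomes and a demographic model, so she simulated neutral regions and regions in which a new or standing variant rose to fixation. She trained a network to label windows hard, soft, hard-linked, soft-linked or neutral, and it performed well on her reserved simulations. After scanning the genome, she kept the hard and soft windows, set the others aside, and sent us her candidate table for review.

The table probably omits hard sweeps that are still under way. Her validation could not reveal this, since every sweep in it had fixed.

She cannot count on the soft class to catch them. A network like hers assigns partial hard sweeps mostly to linked classes, even when the selected site is dead center. The likely reason is that one common haplotype among varied others is also what recombination leaves beside a completed sweep. Her discarded windows may thus contain direct targets.

We recommend the following revision, of which the first step matters most.

1. Expand to nine classes by adding partial hard, partial soft, linked to partial hard and linked to partial soft. Start with about 2,000 simulations apiece under her demographic model.
2. Split each region into 11 subwindows. Put the selected site in the central one for sweep classes and in a randomly chosen flanking one for linked classes.
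3. Sample the final frequencies of partial sweeps uniformly from 0.20 to 0.99. Let soft sweeps start at frequencies up to 0.20.
4. Give the simulations the real data's missing-site masks and estimated mispolarization rate.
5. Calculate diversity, frequency-spectrum and linkage statistics, together with summaries of iHS and SAFE, which her phasing permits. On its own, iHS localizes sweeps poorly.
6. Normalize every statistic across subwindows, place related statistics in neighboring rows and train a convolutional network.
7. Run the old and new networks on held-out examples of all nine classes, keeping each sweep type and position separate in the confusion matrices.

She should regain most partial hard sweeps while keeping similar accuracy on her original classes. Other laboratories have had mixed results, however, so step 7 must confirm the benefit for her population. Some confusion with adjacent windows will remain, and about half of partial soft sweeps may still be mislabeled. She should also consider balancing selection and introgression before accepting any new partial-sweep candidate.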